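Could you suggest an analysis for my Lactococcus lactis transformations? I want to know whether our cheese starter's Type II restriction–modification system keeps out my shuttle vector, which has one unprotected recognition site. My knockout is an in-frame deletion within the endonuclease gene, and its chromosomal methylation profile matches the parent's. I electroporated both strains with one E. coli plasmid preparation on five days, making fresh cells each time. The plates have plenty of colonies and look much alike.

A quick verdict of "little restriction" would miss a strong barrier if the knockout had acquired another in its place. That can happen when the methyltransferase is deleted too, derepressing a methylation-dependent nuclease that attacks E. coli plasmid. Your deletion affects only the endonuclease and leaves methylation intact, so that cause is absent. You can compare your two strains directly.

1. Convert each count to transformants per microgram, correcting for dilution and the fraction plated.
2. For each day, subtract the parent's log10 efficiency from the knockout's.
3. Calculate the mean and standard deviation, s, of the five differences. The 95% interval is the mean ± 2.78 × s/√5.
4. Raise ten to the mean and to each limit to obtain fold restriction and its interval.

If the interval lies tightly around one, report that the system restricts this vector little under your conditions. If it is wide, add independent batches of cells before deciding. Keep the conclusion specific to this vector, since a plasmid with more sites could fare differently. You need no further strains to answer your question.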